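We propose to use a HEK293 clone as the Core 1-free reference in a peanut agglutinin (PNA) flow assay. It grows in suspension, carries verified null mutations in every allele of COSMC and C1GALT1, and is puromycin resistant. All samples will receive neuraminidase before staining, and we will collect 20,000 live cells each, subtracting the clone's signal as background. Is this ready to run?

Reviewer's comment: The usual objection, that sialic acid could hide Core 1, is met by the neuraminidase step.

I also considered whether a knockout's leftover signal can fairly be called zero, since a substitute for the missing component can sustain real output. Human cells lacking only COSMC can retain weak PNA staining, probably because the presumed pseudogene COSMC2 supplies an inefficient replacement chaperone. Subtracting that signal would discard real Core 1.

However, a replacement chaperone needs an enzyme to fold, and this clone also lacks C1GALT1, the Core 1 synthase itself. Whatever PNA it binds is therefore a proper measure of background. Run the assay as proposed, and subtract the clone's signal from each sample.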